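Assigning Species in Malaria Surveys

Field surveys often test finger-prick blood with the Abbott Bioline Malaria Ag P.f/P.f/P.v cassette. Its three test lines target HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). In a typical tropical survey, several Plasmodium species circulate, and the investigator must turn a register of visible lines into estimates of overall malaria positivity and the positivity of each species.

The most consequential decision concerns T2 appearing alone. Despite its label, this line can react with most P. malariae and P. ovale infections, probably through shared pLDH epitopes. Reading it as falciparum inflates that species' total, suggests hrp2/3 deletions where none exist, and conceals patients who need relapse prevention.

Record every line separately and collect a dried blood spot before treatment. Code T1, with or without T2, as falciparum and T3 alone as vivax, remembering that neither excludes coinfection. Code T2 alone as "malaria positive, species unresolved", however dark the band. It counts toward overall positivity but stays out of falciparum totals until confirmed.

Treat these patients promptly under national guidelines, covering possible falciparum. Identify the species by four-species PCR or expert microscopy, recall ovale patients, and investigate deletions only in PCR-confirmed falciparum. If confirmation is unavailable, report falciparum positivity both with and without the unresolved group.

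The evidence is limited, especially for ovale, and findings vary between laboratories. Investigators should tabulate their own line patterns against PCR, separately for each species.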